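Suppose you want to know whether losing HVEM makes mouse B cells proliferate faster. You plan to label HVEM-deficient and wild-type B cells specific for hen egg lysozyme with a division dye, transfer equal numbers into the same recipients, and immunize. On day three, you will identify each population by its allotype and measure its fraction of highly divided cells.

Give an equally large, parallel group of hosts wild-type littermate cells mixed with the same wild-type reference preparation, keeping everything else identical. Then compare mutant with littermate, and compare the reference cells between groups, calculating confidence intervals across mice.

The comparison within one host falls short because wild-type cells beside HVEM-deficient competitors can divide less, enough to produce most of the gap. In longer responses, they can also carry an affinity-improving mutation more often. Report both populations' changes, and credit the mutant alone only when the interval rules out a meaningful reference shift.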